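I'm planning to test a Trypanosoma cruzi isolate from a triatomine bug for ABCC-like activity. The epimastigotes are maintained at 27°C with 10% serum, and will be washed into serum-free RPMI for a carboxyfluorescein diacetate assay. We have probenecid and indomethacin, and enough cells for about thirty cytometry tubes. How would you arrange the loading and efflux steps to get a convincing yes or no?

Many people would worry about serum esterases cleaving the dye outside the cells, but your wash removes them.

The harder part is making a "no" mean something. Your evidence will be a difference that accumulates over a fixed interval, and such tests lose sensitivity whenever the unhindered process is slow. It is tempting to copy an organism's natural surroundings, but those need not be where an activity is easiest to see.

Here the difference builds as vehicle cells dim and inhibited cells stay bright. At insect temperature, your two drugs shift less than a fifth of epimastigotes beyond the controls, so an isolate with perfectly good transport could be reported as negative. At 37°C they shift around half. Quicker export by the controls probably explains this, with a possible contribution from loading. The evidence comes from a single strain, so yours may differ.

Put the detection tubes at 37°C and a matching set at 27°C. In each, titrate around 7.5 mM probenecid and 600 µM indomethacin, since 5 mM and 300 µM respectively are too little. Load a million cells with 5 µM dye for 30 minutes with drug or vehicle, and reserve some on ice to compare loading. Spin at 1,000 × g for 10 minutes, then allow 30 minutes in prewarmed dye-free medium containing the same drug. Chill, gate at each matched control's 95th percentile, and check viability for every warm treatment.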